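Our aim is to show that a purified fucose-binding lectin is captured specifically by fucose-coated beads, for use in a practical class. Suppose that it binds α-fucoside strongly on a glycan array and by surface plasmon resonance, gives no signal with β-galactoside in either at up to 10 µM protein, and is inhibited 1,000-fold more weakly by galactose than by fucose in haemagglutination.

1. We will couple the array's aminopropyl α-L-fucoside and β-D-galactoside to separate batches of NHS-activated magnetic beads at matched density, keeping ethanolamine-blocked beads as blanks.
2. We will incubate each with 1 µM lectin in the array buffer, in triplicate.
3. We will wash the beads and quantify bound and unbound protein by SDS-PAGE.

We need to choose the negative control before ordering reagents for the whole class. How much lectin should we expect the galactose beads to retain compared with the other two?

The one hint that galactose might bind is the haemagglutination result, since inhibition that is 1,000-fold weaker is still inhibition. But free galactose in solution interconverts between α and β forms, and at the high concentrations needed, either form or even a trace contaminant could account for the effect. The beads will carry only the fixed β-galactoside, which is the very compound that gave no signal on the array.

I would still ask whether a crowded bead surface could turn a feeble interaction into real capture, because a lectin that agglutinates cells has several binding sites. However, the array also presents many sugars side by side, and both it and surface plasmon resonance were negative at up to ten times the planned protein concentration. Bead density need not equal array density, but I see little reason to expect a large difference. Array washing might have removed a short-lived complex, yet resonance watches binding as it happens, and the beads will be washed too. The linker and buffer are the same as on the array, so neither introduces a new attraction.

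Next I consider what the gel counts. It detects protein whether or not it is active, so any inactive lectin would remain in the unbound lane even with fucose beads, while aggregates might stick to all three kinds. Neither should favour galactose over the blank, and the ethanolamine beads will reveal that background. Both sugars are neutral and attached by the same chemistry at matched density, so charge is unlikely to create a false difference between them.

I therefore expect the galactose beads to retain about as little as the blanks, giving a faint or absent bound band with nearly all the lectin left in the supernatant. The fucose beads should retain far more, with the exact fraction depending on bead capacity and how much of the protein is active. I am quite confident of that pattern, and I would order the β-D-galactoside as the negative control and run the outline as written.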